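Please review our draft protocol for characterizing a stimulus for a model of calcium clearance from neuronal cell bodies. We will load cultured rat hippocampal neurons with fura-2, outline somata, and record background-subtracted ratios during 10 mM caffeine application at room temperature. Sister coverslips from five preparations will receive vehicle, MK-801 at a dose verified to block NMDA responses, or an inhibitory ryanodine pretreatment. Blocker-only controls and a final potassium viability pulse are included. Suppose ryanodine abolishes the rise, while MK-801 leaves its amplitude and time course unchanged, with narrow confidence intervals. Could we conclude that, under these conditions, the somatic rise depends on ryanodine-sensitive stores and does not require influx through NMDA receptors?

We have two claims to test, so let's start with whether the signal is calcium at all. Caffeine can interact with fluorescent indicators, and ratioing need not remove that effect. But a direct optical artifact should persist after ryanodine, and here the rise disappears. Dead or unresponsive cells could also give a flat trace, which the potassium pulse addresses, while the blocker-only controls reveal any baseline shifts.

Next we ask what ryanodine has done. Depending on concentration and exposure, it can close the channels or hold them partly open and drain the store. That distinction would matter for a claim about gating, but either action implicates ryanodine-sensitive stores. Caffeine also antagonizes adenosine receptors and inhibits phosphodiesterases, so it could promote glutamate release, with NMDA receptor influx then triggering release from stores. This is the route the MK-801 arm tests.

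Could that negative result be misleading? MK-801 needs open channels, but the dose is verified to block NMDA responses, and receptors opening during caffeine would become blocked as they opened. A substantial contribution should then alter the amplitude or time course, and both are unchanged within narrow intervals. Indicator saturation could compress a difference at the peak, but would hardly preserve the whole rise and decay. Sister coverslips across five preparations guard against culture differences posing as drug effects.

We have not excluded a contribution from other entry routes, or shown what happens in dendrites or at 37 °C. The proposed statement claims none of those things, since dependence on stores does not mean that stores supply every ion.

With those results, we could conclude that under these conditions the somatic rise depends on ryanodine-sensitive stores and does not require NMDA receptor influx. There is little risk of overinterpretation, and the protocol can go ahead as drafted.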